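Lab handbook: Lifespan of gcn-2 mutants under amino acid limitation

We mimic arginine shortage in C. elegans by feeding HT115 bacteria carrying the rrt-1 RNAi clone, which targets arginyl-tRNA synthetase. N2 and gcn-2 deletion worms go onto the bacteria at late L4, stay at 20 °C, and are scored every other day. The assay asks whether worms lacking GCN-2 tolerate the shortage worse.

Most people reach for 1 mM IPTG, but severe knockdown can kill both strains equally fast.

1. Pilot cultures at 0.1, 0.25 and 1 mM, because no optimum is established.
2. Fix induction time and density, and initially match plate IPTG to the culture, since stronger plates could restore severe knockdown.
3. Choose the dose that shortens N2 lifespan by about 15–20%, leaving GCN-2 room to protect.
4. Compare both strains there, with identically induced empty vector to reveal baseline differences.
5. If both die early together, weaken induction before accepting a negative result.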